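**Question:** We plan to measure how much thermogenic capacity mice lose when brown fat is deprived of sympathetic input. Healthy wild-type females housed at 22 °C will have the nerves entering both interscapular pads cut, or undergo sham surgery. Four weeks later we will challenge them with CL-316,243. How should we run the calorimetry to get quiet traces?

**Best answer:** With any removal experiment, consider whether a supporting function goes too, since its loss would be counted against your target. For instance, irradiating iNOS knockout mice to replace their marrow can also spoil lymphocyte recruitment, possibly through the blood vessels, and mimic poor proliferation.

The corresponding trouble in brown fat work arises with body-wide sympathetic loss. Those mice can look deficient under anesthesia despite normal fat, probably because they cannot compensate for a depressed heart and lungs. Your cuts are at the fat pads, however, so autonomic control of the heart and general circulation remains intact in both groups.

Use the conventional pentobarbital assay to suppress movement and handling noise. Keep the chamber warm, obtain a steady baseline, inject CL subcutaneously at 1 mg/kg, and compare the rise in energy expenditure between denervated and sham animals.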